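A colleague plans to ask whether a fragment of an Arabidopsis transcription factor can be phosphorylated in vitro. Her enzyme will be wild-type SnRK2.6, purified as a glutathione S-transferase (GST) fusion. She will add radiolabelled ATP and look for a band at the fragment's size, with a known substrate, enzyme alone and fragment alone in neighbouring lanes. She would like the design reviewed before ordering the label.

The design is sound. A second fusion matters when judging an activation-loop mutant such as Y182F, which can be active with maltose-binding protein yet nearly dead with GST, although the tag itself may not be why. That mutant should be treated as impaired, compared with wild type under both tags, and required to rescue plants before anyone calls its tyrosine dispensable.

Her only enzyme is wild type, which works as either fusion and simply supplies kinase activity here. She should order the label and proceed with GST alone.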